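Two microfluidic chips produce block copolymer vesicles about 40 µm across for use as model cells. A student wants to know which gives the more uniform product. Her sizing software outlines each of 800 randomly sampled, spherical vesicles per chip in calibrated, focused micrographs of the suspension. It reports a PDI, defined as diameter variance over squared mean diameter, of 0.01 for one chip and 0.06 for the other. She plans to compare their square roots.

Start from what generates the number. In dynamic light scattering, many particles contribute to one intensity-weighted decay, and a PDI inferred from its curvature can misstate widths and misorder batches. Here, each vesicle instead contributes one measured diameter with equal weight. Those diameters give a mean m and standard deviation s, and the software calculates PDI = s²/m². It follows that √PDI = s/m exactly. The student can therefore proceed, reporting spreads of 10% and about 24% and choosing the first chip.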